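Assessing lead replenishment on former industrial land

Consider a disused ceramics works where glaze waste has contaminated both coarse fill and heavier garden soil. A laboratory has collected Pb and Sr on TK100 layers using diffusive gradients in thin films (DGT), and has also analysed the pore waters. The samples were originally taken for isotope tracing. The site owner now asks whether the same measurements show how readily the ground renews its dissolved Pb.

These measurements can set only an upper bound on renewal. Resupply is normally judged from R, the DGT concentration divided by the pore water concentration, on the assumption that the binding layer acts purely as a sink. TK100 also acts as a source of protons, which can apparently detach Pb from nearby particles. Both the DGT concentration and R may consequently be around three to ten times their Chelex equivalents. Material with little buffering, as coarse fill often is, is at greatest risk, and this dependence on the soil rules out a universal correction.

The laboratory should repeat the deployments with Chelex and TK100 under matched conditions, calculate R for each, and answer the owner from Chelex. A ratio of roughly 0.2 indicates limited renewal. A verified ratio above 1 indicates mobilization, but staying below 1 does not prove its absence. Comparing pH at the sampler surface with bulk pH tests the proposed mechanism, which remains unconfirmed.

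TK100 is still appropriate for Sr and isotope tracing, although Pb ratios should be checked against Chelex where sources are mixed.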